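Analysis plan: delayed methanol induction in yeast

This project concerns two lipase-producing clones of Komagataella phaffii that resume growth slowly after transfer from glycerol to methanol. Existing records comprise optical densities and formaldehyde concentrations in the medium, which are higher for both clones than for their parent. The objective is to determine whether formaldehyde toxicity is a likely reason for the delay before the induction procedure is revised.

The primary outcomes will be internal formaldehyde and viability relative to the parent. Medium concentrations will be secondary, because heavy release can accompany a lag without any internal excess.

Cultures will start at an OD600 of at least 0.2 and be sampled every two to three hours for colony counts and pellets. Fully drained pellets will be bead-beaten in a recorded buffer volume. Cleared lysates will undergo triplicate Purpald assays against fresh 0.1–100 µM standards. A pilot will check yeast breakage, spike recovery and the biomass needed for the parent to read clearly above blank.

We will calculate each pool as lysate concentration times buffer volume, divided by the product of cell number and mean cell volume from microscopy.

An elevated pool coinciding with declining viability will count as support for toxicity. Parental pools and stable viability, with elevated external formaldehyde and formate, will be reported as suggesting carbon loss.

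These criteria derive from limited, correlational bacterial evidence, so no fixed cutoff will apply. Lysates also average across compartments and cannot resolve a rise confined to peroxisomes.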